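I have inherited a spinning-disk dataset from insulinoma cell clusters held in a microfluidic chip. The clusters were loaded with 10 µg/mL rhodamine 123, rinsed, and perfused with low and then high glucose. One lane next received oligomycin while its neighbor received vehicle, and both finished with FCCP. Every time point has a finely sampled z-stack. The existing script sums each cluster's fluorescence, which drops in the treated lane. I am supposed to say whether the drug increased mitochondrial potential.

Summing the stack throws away the separation I need. At this loading the mitochondria are quenched, yet they still dominate the sum, and reading it as potential requires their brightness to stay put. Oligomycin can dim them directly enough to mislead me, since a few percent would look like substantial cytosolic depletion. The vehicle lane cannot control for something the drug itself does.

The nuclei should give me cytosolic dye on its own. I will run a spatial high-pass filter on each plane, keeping mitochondrial detail, and take the maximum across all time points. Then I can mark nuclear interiors that no mitochondrion visits, checking adjacent planes for stray light too. Those masks go back onto the unfiltered data, where I will remove background and express each trace as F/F₀, using the low-glucose baseline. FCCP ought to push it upward.

Beside that I want the filtered mitochondrial intensity and the old sum. If both sink at oligomycin while the nuclei remain level, I have no evidence of increased potential. If the nuclei also fall relative to vehicle, I can report hyperpolarization, though not its size in millivolts.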